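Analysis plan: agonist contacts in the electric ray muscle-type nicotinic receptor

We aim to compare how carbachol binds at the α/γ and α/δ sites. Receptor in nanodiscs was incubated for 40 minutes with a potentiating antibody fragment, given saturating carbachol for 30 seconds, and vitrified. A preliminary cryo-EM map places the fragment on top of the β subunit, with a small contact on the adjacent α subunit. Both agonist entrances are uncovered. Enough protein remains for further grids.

The usual approach would be to build carbachol into both sites because it was saturating and neither entrance is covered. That could overcount by a whole site. Our potentiator arrived first, and by favoring the agonist-bound conformation it may have closed a distant pocket before carbachol could enter. We will therefore predict and assess each site separately.

1. We will prepare matched grids with carbachol added before the fragment, recording all incubation times. This is the most important addition, and it will be our intended source of the doubly occupied model.

2. We will list every subunit the fragment touches, however slightly, and trace its loop C. The α subunit beside β supplies the lid of the α/γ site. We therefore predict that, on the existing grids, α/γ may be closed but empty while α/δ fills.

3. We will refine both datasets without symmetry or template ligands. Within each map, we will choose a contour showing strong carbachol density at α/δ and inspect α/γ at that level. Absence will count only if nearby side chains are comparably resolved.

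4. We will measure subunit tilt and lid closure against agonist-bound and antagonist-bound references, using a functionally silent binder if we need new ones. Geometry will be reported apart from occupancy because an empty pocket can have the agonist-bound backbone.

5. A closed α/γ pocket that is empty only with the fragment first will support kinetic exclusion. If it is empty in both orders, we will examine competition, negative cooperativity and local resolution. If it is filled in both, we will model it accordingly.

6. We will measure fragment affinity with and without carbachol, and current decay on washout. Positive coupling will not be accepted as proof of occupancy.

This prediction rests on little structural evidence and no measured entry rates. It is less likely if the fragment dissociates quickly or the sample reached equilibrium, and missing density will not rule out low occupancy.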